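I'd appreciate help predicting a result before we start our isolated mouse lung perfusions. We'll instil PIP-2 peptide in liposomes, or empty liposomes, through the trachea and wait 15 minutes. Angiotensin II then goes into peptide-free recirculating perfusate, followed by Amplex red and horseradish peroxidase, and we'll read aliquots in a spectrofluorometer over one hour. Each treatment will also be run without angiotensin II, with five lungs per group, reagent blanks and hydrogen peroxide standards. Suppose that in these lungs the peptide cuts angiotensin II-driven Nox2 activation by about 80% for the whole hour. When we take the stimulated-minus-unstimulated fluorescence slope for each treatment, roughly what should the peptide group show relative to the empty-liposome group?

Expect the peptide group's stimulated-minus-unstimulated slope to be roughly 20% of the empty-liposome value.

Superoxide from Nox2 dismutates to hydrogen peroxide, which peroxidase uses to convert Amplex red into fluorescent resorufin. Resorufin accumulates in the recirculating perfusate, so the slope tracks the rate of peroxide release while readings remain within your standard curve. Subtracting each treatment's unstimulated slope removes basal production and probe auto-oxidation. Other oxidant sources responding independently to angiotensin II could raise the ratio somewhat, but Nox2 should dominate this acute response. The peptide-free perfusate doesn't alter the prediction, since inhibition persists for the hour. The raw slopes will differ by less than fivefold because both include background.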